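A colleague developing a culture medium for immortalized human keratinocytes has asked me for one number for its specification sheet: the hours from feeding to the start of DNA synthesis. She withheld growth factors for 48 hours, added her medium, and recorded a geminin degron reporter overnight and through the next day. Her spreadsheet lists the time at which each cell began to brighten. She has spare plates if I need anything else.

Taking the median of her column would tell me when APC/C-Cdh1 shuts off. That is a fair stand-in for replication in cycling cells, but hers are emerging from starvation. In that state, MCF10A cells need roughly another hour before EdU is detectable, so the sheet could promise too fast a response. Whether keratinocytes behave alike is something I have to measure, as the basis for that figure is slim.

I'll ask her to image two spare plates, one starved and refed and one kept growing. As cells are entering S phase, she should add EdU for 10–15 minutes and fix straight away. Using her original onset detector, I'll pair every cell's EdU signal with its time since onset, then take medians in 30-minute bins, ideally with over 50 cells each. The point where these stay above the reporter-low G1 median gives the offset.

If it repeats in another run and is near zero in the growing plate, I'll add it to her median feeding-to-onset time. The sheet should call the result "time to detectable DNA synthesis."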